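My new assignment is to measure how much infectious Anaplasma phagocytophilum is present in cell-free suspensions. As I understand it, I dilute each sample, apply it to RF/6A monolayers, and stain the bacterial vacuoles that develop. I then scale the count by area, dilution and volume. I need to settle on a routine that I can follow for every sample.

Ordinarily I would just incubate and fix the next day, but that overlooks release, which begins near 18 h. First-round vacuoles empty while second-round ones form, leaving a 26 h count severalfold too low.

I therefore need 105 µM chloramphenicol in all wells from 16 h until I fix at 24–26 h. Bacteria that cannot make protein stay inside their vacuoles, where I can count them.

This timing is established for just one strain in RF/6A cells. Otherwise, I should locate the onset by passing hourly supernatants onto fresh cells, then dose about two hours ahead of it.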